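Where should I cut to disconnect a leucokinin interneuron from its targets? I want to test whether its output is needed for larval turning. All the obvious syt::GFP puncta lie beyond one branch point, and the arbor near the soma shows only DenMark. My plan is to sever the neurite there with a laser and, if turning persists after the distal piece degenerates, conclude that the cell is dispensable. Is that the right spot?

That cut could leave output intact. In peptidergic cells, syt::GFP can predominantly follow dense-core vesicles, so bright distal puncta cannot vouch for the absence of proximal clear-vesicle synapses. First compare nsyb::GFP with leucokinin immunostaining. Proximal nsyb::GFP puncta without peptide would suggest that your "dendrite" also transmits. Confirm by serial immunogold electron microscopy, requiring clustered clear vesicles or a dense bar opposite a postsynaptic thickening. The evidence comes from one cell class, so yours may differ, but until you check, persistent turning would not show that the cell is dispensable.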